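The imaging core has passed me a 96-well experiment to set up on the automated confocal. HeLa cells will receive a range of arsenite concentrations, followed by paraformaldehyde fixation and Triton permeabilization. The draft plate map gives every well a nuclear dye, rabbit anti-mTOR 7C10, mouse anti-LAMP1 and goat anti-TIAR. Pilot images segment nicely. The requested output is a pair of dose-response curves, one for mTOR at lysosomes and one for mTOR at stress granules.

The plate map needs a second mTOR antibody. Clone 7C10 reveals the lysosomal pool but can miss mTOR in granules, so the draft could give me a flat granule curve even while mTOR accumulates there. Imaging more wells would only make that misleading curve more precise. Switching entirely to a granule-detecting antibody could lose the lysosomal pool instead.

1. I will split each dose, including zero, into matched wells. One set gets 7C10, and the other gets Santa Cruz sc-1549-R. Both are rabbit, so a secondary could not distinguish them in a shared well. If I cannot obtain sc-1549-R, I will first screen antibodies against different mTOR epitopes for granule staining after arsenite.
2. I will keep LAMP1 and TIAR in both sets and process them identically. Stressed lysosomes can gather into a bright cluster beside the nucleus, so the software must classify objects by these markers.
3. I will add Raptor wells. Raptor can leave lysosomes for granules while 7C10 staining persists, which means my lysosomal curve cannot stand for intact mTORC1. Granules with Raptor but no mTOR would make me question the antibody.
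4. I will include mTOR knockdown wells for each antibody, and RagA/RagB depletion wells, where lysosomal staining should become diffuse. Knockdown tests the signal I can see, but cannot reveal a missed pool.
5. For each cell, I will divide mean intensity within the marker mask by that in nearby cytoplasm. The lysosome curve will come from 7C10 and the granule curve from the other antibody. I cannot combine them into percentages of total mTOR.

The evidence for this selectivity is qualitative, and cross-reactivity is not fully excluded. Before filling whole plates, I will confirm both patterns in a few wells and make sure the granule signal falls with knockdown.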